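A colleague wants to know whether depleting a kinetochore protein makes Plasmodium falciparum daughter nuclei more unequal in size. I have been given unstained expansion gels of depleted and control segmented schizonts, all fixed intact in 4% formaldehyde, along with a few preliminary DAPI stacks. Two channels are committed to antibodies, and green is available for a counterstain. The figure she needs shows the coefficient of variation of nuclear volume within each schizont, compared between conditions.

Everything in that figure depends on each object being one nucleus. If I simply threshold DAPI, two touching nuclei can become one object of double the volume, which would mimic her phenotype. I need boundaries before I need statistics.

DyLight 488 NHS ester can provide them, provided that the dye solution itself contains BSA. It then marks the nuclear envelope, as well as the parasite and erythrocyte membranes. Plain PBS seems the sensible choice for an amine-reactive reagent, but it favours protein-rich organelles, whether or not I have blocked beforehand.

1. I will pilot both diluents on pieces of a control gel, since support for this effect is narrow and its mechanism is unexplained. Individual slices from the BSA piece should show host, parasite and nuclear outlines.
2. I will return the remaining gels to PBS, block for 30 minutes in 3% BSA, apply primaries and wash.
3. I will combine 10 µg/mL ester, secondaries and DAPI in 3% BSA/PBS, and incubate for 2.5 hours at room temperature with gentle agitation in the dark.
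4. After three 10-minute washes in PBS with Tween-20, I will re-expand in water and measure each gel's expansion factor.
5. I will acquire Airyscan stacks at 0.2–0.3 µm intervals, logging the diluent with each.
6. I will subtract NHS from DAPI to deepen the gaps between neighbours, then generate surfaces with an automatic threshold.
7. I will check both conditions for merges, splits and eroded interiors. Depleted nuclei might really have failed to divide, so I will examine the rims of large objects before correcting anything.
8. I will divide volumes by the cube of the linear expansion factor, then calculate standard deviation divided by mean for each schizont.

Uniform expansion cancels out of that ratio, but segmentation errors do not. The legend must also say that the volumes are based on DNA staining.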